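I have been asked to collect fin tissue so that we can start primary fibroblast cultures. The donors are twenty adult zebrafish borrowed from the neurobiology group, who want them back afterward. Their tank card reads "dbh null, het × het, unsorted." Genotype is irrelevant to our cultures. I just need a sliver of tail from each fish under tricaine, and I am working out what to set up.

A hasty setup with the usual 0.16 mg/ml could give me good cultures and kill my colleagues' mutants. About five donors should be dbh−/−, and such adults often die at that strength yet survive 0.08 mg/ml. Waiting for trouble is useless, since their siblings will recover nicely and reassure me. Everyone therefore gets 0.08 mg/ml, buffered, which means 10 ml of 4 mg/ml stock brought to 500 ml. I will allow extra time, cut only unresponsive fish and return each immediately to clean water. The evidence is informal, so I will recheck them tomorrow and genotype any casualty.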